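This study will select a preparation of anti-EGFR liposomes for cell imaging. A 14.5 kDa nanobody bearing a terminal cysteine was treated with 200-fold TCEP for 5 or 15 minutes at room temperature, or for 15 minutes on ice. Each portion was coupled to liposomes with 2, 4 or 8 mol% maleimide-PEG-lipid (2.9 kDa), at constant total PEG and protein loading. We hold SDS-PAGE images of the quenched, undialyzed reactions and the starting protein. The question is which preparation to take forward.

Band assignment will precede any ranking. We will calculate lipids per protein as (band mass − 14.5) / 2.9, assigning bands near 17.4, 20.3 and 23.2 kDa to one, two and three lipids. Material near 29 kDa will be recorded as probable dimer. We will not write off the 23 kDa position as unusual PEG migration.

Each lane will receive two scores. Efficiency is conjugated / (conjugated + free) intensity, and single-anchor share is the 17.4 kDa intensity divided by all conjugate intensity. The selected preparation must score well on both. Efficiency alone could reward the wrong product, because 15 minutes of TCEP at room temperature can break the buried disulfide, and 8% maleimide can capture the extra thiols.

We expect brief or cold reduction with 4% maleimide to offer the best balance. A shift from heavy to light conjugate under gentler reduction will be read as evidence of over-reduction. Increased free protein will suggest too little reduction or maleimide.

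Gel assignments are provisional, and exact counts will require mass spectrometry. Binding will be assessed separately on EGFR-positive and EGFR-negative cells, with and without competing nanobody.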